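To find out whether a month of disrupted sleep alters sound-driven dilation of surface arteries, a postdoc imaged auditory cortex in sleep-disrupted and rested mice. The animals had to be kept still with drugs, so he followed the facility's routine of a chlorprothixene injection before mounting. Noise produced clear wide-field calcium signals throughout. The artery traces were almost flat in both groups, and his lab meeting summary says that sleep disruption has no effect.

The telling detail is that even rested mice had flat arteries after chlorprothixene. This sedative can practically abolish dilation despite normal-looking wide-field calcium, concealing any group difference. He should rerun both groups on about 1% isoflurane with no chlorprothixene, keeping under the roughly 1.5% at which responses reportedly fade. Dilation should survive or grow but arrive later, so pilot traces must set the window for measuring 100 × (peak − baseline) / baseline. Published experience is mixed, so he should verify that rested animals dilate distinctly more with sound than in silence.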